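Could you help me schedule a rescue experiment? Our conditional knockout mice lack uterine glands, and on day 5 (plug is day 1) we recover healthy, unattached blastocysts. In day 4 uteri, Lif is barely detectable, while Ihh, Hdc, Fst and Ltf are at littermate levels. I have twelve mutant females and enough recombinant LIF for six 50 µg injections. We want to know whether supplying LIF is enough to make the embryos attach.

Inject on day 4, when the glands would normally supply LIF. That schedule can mislead in mutants that also respond weakly to progesterone, because their uteri may not be primed until later. The warning sign is low Ihh, Hdc and Fst with high Ltf on day 4. All four match littermates in your mice, so priming is on time and the standard schedule fits.

1. Mate the mutants with fertile males and check plugs each morning. Randomly assign plugged females to LIF or vehicle, aiming for six in each group. Mate a few control littermates as well, to show that the dye procedure works.

2. On the morning of day 4, give 50 µg LIF intraperitoneally, or an equal volume of vehicle. Keep the hour consistent between animals.

3. On day 5, inject blue dye intravenously, allow a few minutes for it to circulate, and collect the uteri. Have someone who does not know the treatments count the bands.

4. Flush any uterus without bands. Free blastocysts indicate failed attachment, whereas a female with no embryos tells you nothing about LIF and should be reported separately.

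5. Section the banded regions and stain for COX2. Signal around an embryo confirms that the band marks an attachment reaction.

6. Compare LIF with vehicle for both the proportion of females with sites and the number of sites per female. Treat each mother as one observation.

If LIF produces confirmed sites and vehicle produces few or none, you can conclude that it restores attachment in this line. Decidual growth and survival to term would need their own later collections. If LIF fails, check the protein's activity and delivery first. Your expression data give no reason to divide six doses between different days.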